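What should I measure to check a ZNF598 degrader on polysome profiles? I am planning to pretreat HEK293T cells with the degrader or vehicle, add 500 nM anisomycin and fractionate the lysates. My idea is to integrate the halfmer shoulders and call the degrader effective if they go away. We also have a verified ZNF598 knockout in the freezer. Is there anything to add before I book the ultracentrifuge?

Halfmers can survive complete loss of ZNF598 in human cells given anisomycin, so your rule could reject a degrader that works. The loss can show up instead as a weaker drug-induced shift out of polysomes and into 60S and 80S.

Thaw that knockout. Run an anisomycin time course on vehicle-treated, degrader-treated and knockout cells, each with its own sample lacking anisomycin. Integrate polysomes, 80S and 60S, and subtract the corresponding no-anisomycin value to get each change, Δ. Give halfmers their own column.

Now find which changes clearly separate vehicle from knockout, and ask whether the degrader moves those toward the knockout. The knockout may retain some shift, so use its response as your benchmark. For one number, try averaging 100 × (Δvehicle − Δdegrader)/(Δvehicle − Δknockout) over those signals. This score is unvalidated and should not be read as percent activity lost.

Also add the degrader to knockout cells. If it blunts the shift in normal cells and has no further effect in the knockout, conclude that its effect requires ZNF598, even if the shoulders remain.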